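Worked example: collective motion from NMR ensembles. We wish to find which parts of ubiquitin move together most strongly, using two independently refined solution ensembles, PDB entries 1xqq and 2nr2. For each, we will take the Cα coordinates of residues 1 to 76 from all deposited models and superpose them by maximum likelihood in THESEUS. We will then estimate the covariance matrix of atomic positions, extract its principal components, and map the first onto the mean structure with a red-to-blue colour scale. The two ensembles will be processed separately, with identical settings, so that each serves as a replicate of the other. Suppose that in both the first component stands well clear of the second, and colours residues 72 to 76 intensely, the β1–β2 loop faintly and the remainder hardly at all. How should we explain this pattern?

The pattern mainly shows that the C-terminal tail varies most in position. It does not identify the most strongly coupled parts of ubiquitin.

Each covariance is a correlation multiplied by two standard deviations. The flexible, loosely restrained tail scatters by roughly several ångströms, against about half an ångström in the core, so its variance is tens of times greater and captures the first component. The β1–β2 loop, being moderately mobile, appears faintly. Maximum likelihood superposition down-weights the tail during fitting but leaves its variance in the matrix. Both ensembles share this tail, so their agreement cannot settle the matter.

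To find what moves together, we should extract components from the correlation matrix and compare those between ensembles.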